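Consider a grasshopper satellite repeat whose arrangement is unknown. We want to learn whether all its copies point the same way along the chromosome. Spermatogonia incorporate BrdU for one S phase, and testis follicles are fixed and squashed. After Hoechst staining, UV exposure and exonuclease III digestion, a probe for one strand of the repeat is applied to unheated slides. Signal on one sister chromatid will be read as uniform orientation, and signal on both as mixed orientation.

The squash fixative, customarily 45% acetic acid, touches this DNA before the enzyme does. Signal requires exposed DNA, exposure follows digestion, and digestion starts at breaks, whatever made them. Acid damage can therefore plausibly expose either strand, making uniform repeats look mixed. It follows that we should reduce the acid, fixing for 4–5 minutes in **13% acetic acid/4% formaldehyde**. It also follows that fully processed tissue without BrdU should be blank. Because this concentration comes from fly testes, run that control in grasshoppers and lower the acid if signal persists.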